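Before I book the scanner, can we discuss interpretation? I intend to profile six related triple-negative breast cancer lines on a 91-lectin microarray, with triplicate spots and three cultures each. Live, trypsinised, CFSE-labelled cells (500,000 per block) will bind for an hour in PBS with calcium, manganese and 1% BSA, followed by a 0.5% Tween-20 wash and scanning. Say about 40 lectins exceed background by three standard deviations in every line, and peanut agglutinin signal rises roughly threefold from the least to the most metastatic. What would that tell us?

It helps to follow a cell through your protocol. Trypsin first clips some of its surface glycoproteins, and an hour in buffer restores only part of them. It therefore presents the glycans that survive harvesting. With matched digestion, that limits what you sample but is unlikely to create an ordered trend across six related lines.

The cell also takes up CFSE, so each spot reports retained cells multiplied by their brightness. Dye loading would have to differ about threefold, in metastatic order, to explain your result. That is unlikely in related lines, and it would raise your other positive lectins too.

After settling and binding, the cell meets shear and detergent. Tween-20 is mild, but 0.5% can make membranes leaky during a prolonged wash, so keep it brief and equally timed. Much of the CFSE is covalently attached to protein, and about 40 positive lectins in every line argue against wholesale loss. Differences in fragility or general stickiness should again affect many lectins, which you can check in the same scan.

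Provided peanut agglutinin rises relative to those other spots, the likeliest reading is that the more metastatic lines display more accessible, unsialylated Galβ1-3GalNAc, the T antigen. This could reflect more core 1 glycan or less sialic acid capping. Cell capture is nonlinear, so threefold signal need not mean threefold antigen, and the association doesn't establish a role in metastasis. I would book the scanner, then confirm the hit by peanut agglutinin flow cytometry on EDTA-detached cells, with galactose competition.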